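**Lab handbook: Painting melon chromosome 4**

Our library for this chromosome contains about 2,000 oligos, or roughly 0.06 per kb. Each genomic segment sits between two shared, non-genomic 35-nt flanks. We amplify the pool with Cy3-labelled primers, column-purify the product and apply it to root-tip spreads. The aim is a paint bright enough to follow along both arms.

A hasty paint could make oligo-poor stretches look absent. Both PCR strands hybridize, exposing four different flanks, so even adding two labelled secondary oligos leaves half the sites empty.

1. Order four secondaries, comprising both flank sequences and both reverse complements, with Cy3 at each end. Omit the 2 nt nearest the genomic segment for dye clearance.
2. Denature 1 µL of their 10 µM premix with the probe and hybridize overnight at 37°C. Pairing in solution should not cancel the gain.
3. Compare with two secondaries at equal exposure, because evidence across species is thin.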